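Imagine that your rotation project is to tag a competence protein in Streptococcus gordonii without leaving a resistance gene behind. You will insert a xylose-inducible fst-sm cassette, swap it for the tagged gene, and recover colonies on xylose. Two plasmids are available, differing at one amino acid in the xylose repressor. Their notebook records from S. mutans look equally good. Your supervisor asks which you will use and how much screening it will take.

Most of you would say that either will do. But those records describe S. mutans, a host that can conceal the difference. Put serine at position seven of XylR, and S. gordonii grows on xylose almost as though the cassette were absent. Put threonine there, and you can expect selection of about a thousandfold. We don't know why, and that expectation comes from just one strain.

So sequence both plasmids across the repressor, promoter, ribosome binding site, and toxin gene. Favor A7T, but insert both at your gene. Take several clones and plate dilutions on plain medium and on 1% xylose. Plain CFU/mL over xylose CFU/mL is R. You want healthy growth without xylose and R of 1,000 or better. If neither passes, test another site.

Now you can answer your supervisor. If a fraction f of cells makes the swap, about p = f/(f + 1/R) of the colonies are right. For a 95% chance, pick ln(0.05)/ln(1 − p). With one swap per thousand cells, that little residue separates picking five colonies from picking thousands.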